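How hard must you push before you believe a negative? In mycobacteria, you can switch on a growth-inhibiting gene with an inducer and see normal growth, because lingering repression keeps the protein too scarce. Put the construct in cells without the repressor, and hardly any colonies form.

Embryonic neurons can fool you too. Some lie evenly across stripes of a guidance cue at a dose that repels their neighbours, but accumulate on stripes five times stronger. Either way, a real capacity stays hidden because the push was too small.

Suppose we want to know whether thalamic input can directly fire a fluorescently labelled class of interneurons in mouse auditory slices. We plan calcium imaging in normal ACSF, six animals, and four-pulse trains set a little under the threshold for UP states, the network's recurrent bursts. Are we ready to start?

Our current is the inducer, or the coating on the stripes, and we've capped it for a reason unrelated to these interneurons. We could dismiss the whole class without ever driving it properly. Our added complication is that pushing harder lights up the network.

The evidence is slim, but UP states here often take less current than direct spikes, so backing away from one forfeits the other. Go up until bursts come reliably. Then abolish them at that same current with high-divalent ACSF, containing 4 mM calcium and 4.2 mM magnesium. Make sure the early field potential hasn't changed, and score your interneurons in that bath.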